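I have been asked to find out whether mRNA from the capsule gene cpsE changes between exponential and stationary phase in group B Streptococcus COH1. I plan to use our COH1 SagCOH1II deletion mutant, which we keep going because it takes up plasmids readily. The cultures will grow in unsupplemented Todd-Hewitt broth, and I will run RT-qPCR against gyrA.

Can this convenient strain speak for its parent? I know of a case where it cannot. SagCOH1II blocks incoming plasmids and also raises nanR mRNA by methylating a site just upstream of that gene. A strain without it, whether this mutant or BM110, would give me a nanR level too low for most of CC17. I would also want the parent if I were adding sialic acid, since the mutant grows less than COH1 when 2 mM is present.

My target, though, is cpsE, and my broth has nothing added. In that medium, the deletion changes only nanR and one gene in the system's own operon. Even other genes with a recognition site in their promoters stay the same. The mutant will therefore give me COH1's answer to this question, and changing strains would gain me nothing.

I will grow independent cultures of the mutant, harvest each phase at a consistent OD600, normalize cpsE to gyrA, and report the stationary level relative to the exponential one.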